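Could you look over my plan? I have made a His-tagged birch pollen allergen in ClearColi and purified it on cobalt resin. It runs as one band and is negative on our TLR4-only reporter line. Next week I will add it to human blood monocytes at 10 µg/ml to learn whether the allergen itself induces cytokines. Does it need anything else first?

Yes, treat it with polymyxin B resin. Even without TLR4 activity, ClearColi preparations can carry monocyte stimulants, probably lipoproteins, which this resin can strongly reduce. Evidence is limited, so pilot 200 µl of washed resin per milligram, mixing for 8 hours at room temperature.

Then titrate treated and untreated allergen at matched, remeasured concentrations on THP-1 NF-κB reporters with added TLR4, MD2 and CD14. Cells with little CD14 may barely register these contaminants even when they detect synthetic TLR2 ligands well. Aim for buffer-level signal at 10 µg/ml.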